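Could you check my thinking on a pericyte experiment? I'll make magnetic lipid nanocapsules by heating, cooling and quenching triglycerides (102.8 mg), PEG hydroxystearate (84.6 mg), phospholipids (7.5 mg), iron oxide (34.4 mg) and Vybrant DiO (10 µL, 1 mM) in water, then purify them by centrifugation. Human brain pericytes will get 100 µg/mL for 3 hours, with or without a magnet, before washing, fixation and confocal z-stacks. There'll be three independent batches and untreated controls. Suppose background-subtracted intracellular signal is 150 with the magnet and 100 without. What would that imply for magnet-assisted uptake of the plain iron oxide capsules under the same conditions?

Let's start with what the microscope sees, which is DiO. We need that signal to follow the capsules, and we need labelled capsules to behave like plain ones.

Could the label change them? We add 10 nmol, roughly 9 µg, to about 230 mg of ingredients, or around 0.004% by mass. That is roughly one dye molecule per thousand phospholipids, before counting the much more abundant PEG surfactant. It is far too little to plausibly alter size, surface charge or magnetic response, and it also makes self-quenching unlikely.

Could dye enter cells without capsules? Lipid dyes can transfer to membranes, and untreated controls would not reveal that. However, DiO has two long hydrocarbon chains and very low water solubility, and we have purified the capsules, so most should remain with them over three hours. If the magnet did nothing, free dye would give similar signals in both groups. A shared dye background would actually shrink the ratio: if 20 units in each group were free dye, the capsule ratio would be 130 over 80, or about 1.6. To create the whole difference, capsules drawn onto the cells would have to hand over substantial dye without entering, which is less likely than ordinary endocytosis. Washing and scoring the cell interior in z-stacks also limit the contribution from surface-bound capsules, although the thinnest cell edges are hard to resolve.

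We can therefore take 150 versus 100 as evidence that the magnet increases uptake about 1.5-fold, or 50%, and expect approximately the same for plain iron oxide capsules at 100 µg/mL for three hours with the same magnet arrangement. The likely reason is that the magnet delivers more capsules to the cell surface. This is a relative estimate of uptake, and an absolute amount of iron per cell would need its own measurement.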